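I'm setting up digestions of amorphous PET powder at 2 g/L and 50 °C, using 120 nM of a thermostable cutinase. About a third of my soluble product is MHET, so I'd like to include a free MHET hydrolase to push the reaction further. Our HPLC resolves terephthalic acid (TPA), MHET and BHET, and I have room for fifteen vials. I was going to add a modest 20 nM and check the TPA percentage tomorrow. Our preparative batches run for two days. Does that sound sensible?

Tomorrow's TPA percentage could improve while you actually digest less plastic. Even 20 nM helper may interfere from the beginning, and clearing MHET helps only after enough would have built up to inhibit the cutinase. Expect conversion to decline with dose at 24 hours, with an intermediate optimum emerging near 48.

Use your vials for triplicates of 0, 20, 40, 60 and 120 nM helper, all with 120 nM cutinase. Most importantly, sample at 12, 24, 36 and 48 hours, and carry on if the mixtures are still catching up.

Multiply the summed TPA, MHET and BHET concentrations, in mol/L, by 192.2 g/mol and divide by 2 g/L to get conversion. Divide that by the helper-free conversion at the same hour. Anything below one shows net interference. Choose from the 48-hour values, since that is when you harvest, and verify the choice in an independent ratio series. For TPA yield, multiply conversion by TPA's molar fraction.

My first guess is 40 nM, but experience differs between laboratories, so let your own curves decide.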